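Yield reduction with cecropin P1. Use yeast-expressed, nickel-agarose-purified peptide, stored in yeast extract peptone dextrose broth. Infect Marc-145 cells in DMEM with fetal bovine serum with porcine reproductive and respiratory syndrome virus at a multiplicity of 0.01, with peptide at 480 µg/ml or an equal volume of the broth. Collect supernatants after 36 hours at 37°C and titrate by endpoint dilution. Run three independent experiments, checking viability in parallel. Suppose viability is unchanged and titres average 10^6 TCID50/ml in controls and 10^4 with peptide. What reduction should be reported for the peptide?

The main thing to consider is whether peptide carried over in the supernatant could inhibit the titration itself, making the yield look lower than it was. It would have to remain active at the dilutions that determine the endpoint. For a titre of 10^4 TCID50/ml and a typical 100 µl inoculum, those lie around a thousandfold dilution, where at most about 0.5 µg/ml remains. To conceal a true titre of 10^6, the peptide would have to block infection at a hundredfold lower concentration still. That is implausible for a peptide that allows substantial virus production at 480 µg/ml.

The broth also deserves a thought, since yeast extract and peptone could affect the cells or dilute their medium. However, your controls receive the same volume and still reach 10^6 TCID50/ml, so its contribution is accounted for. Unchanged viability also argues against the lower yield simply reflecting fewer living cells.

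The broth control would not match any imidazole or nickel left from purification. To change the interpretation, those residues would have to suppress virus production substantially, after transfer into broth and dilution into medium, without affecting viability. Nothing here suggests that much remains, so the peptide is the likeliest cause.

Report a 2 log10 reduction in infectious virus yield, equivalent to 100-fold or 99%, relative to the broth control. Specify 480 µg/ml recombinant cecropin P1, Marc-145 cells, a multiplicity of 0.01 and harvest at 36 hours, with no detectable loss of viability. Because these conditions allow several rounds of infection, the figure describes the cumulative effect on yield and does not identify which step is inhibited.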